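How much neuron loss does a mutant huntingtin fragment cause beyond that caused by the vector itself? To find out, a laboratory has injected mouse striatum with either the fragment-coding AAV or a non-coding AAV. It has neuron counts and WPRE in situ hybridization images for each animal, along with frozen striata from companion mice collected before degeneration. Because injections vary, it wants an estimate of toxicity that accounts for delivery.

The right adjustment follows from how the signal forms. Vector genomes enter cells, the cells make RNA, and the probe detects whatever RNA remains. As a rough model:

Density ∝ genomes delivered × fraction remaining in surviving cells × detectable signal per genome.

Density compares delivery only if the other factors are equal. Coding RNA fills the cell, whereas RNA without an open reading frame tends to form sparse puncta, probably through nuclear retention or faster decay. The last factor is therefore smaller for the null. This gap can outweigh both a higher null dose and substantial neuron death in the coding group.

It follows that dividing neuron loss by density would inflate the control's damage per unit of vector and understate the protein's contribution. Delivery must be established in ways that depend less on RNA handling.

1. Confirm the input doses by droplet digital PCR, since qPCR titers can differ from it about twofold.
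2. Set detection with pilot and uninjected sections so that isolated puncta count. Record punctate or filled patterns at high magnification with a nuclear counterstain.
3. Outline the territory containing labeled cells across serial sections. Calculate coverage = labeled territory within striatum ÷ total striatal area. Counting positive pixels would bring cell filling back into the measure.
4. Investigate absent or misplaced labeling, but keep controls with faint, widespread puncta. Compare density only within one construct.
5. Measure vector DNA in the early frozen tissue, where neither RNA handling nor degeneration affects the count.
6. If coverage and DNA are comparable, estimate toxicity from the group difference in neuron counts, without normalizing to density. If they differ, report delivery as a confound.

Evidence for weaker null signal is thin and supplies no correction factor. The threshold, coverage and DNA steps are reasoned rather than validated. Similar DNA levels alongside unequal staining would support the explanation in this tissue.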